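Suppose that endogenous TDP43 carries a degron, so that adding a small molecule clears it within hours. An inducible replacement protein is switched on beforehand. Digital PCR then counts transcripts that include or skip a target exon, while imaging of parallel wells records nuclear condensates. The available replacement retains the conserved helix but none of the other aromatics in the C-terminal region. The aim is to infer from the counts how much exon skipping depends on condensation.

Define skipping as S = skipped / (skipped + included). At matched protein abundance, normalize rescue as R = (S of mutant − S without replacement) / (S of wild type − S without replacement).

A mutation can lower R through lost condensation or through other damage. As a simple model, write R = C × A, where C is the fraction of activity surviving the condensation change and A is the fraction surviving everything else. A low R measures C only if A is near one.

Keeping the helix does not ensure this. Replacing the two flanking tryptophans reduces skipping while condensation continues, so the available construct cannot be assumed to have A near one.

Conversely, if neither factor exceeds one, C must be at least R. A noncondensing mutant with high R is therefore informative, and the smallest sufficient substitution offers the best chance of finding one.

Accordingly, change only the disordered region's phenylalanines to serine, test the tryptophans separately, verify condensation for each, and calculate R. Expect the phenylalanine mutant to approach one, which argues against a requirement without excluding modest effects or submicroscopic assemblies.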